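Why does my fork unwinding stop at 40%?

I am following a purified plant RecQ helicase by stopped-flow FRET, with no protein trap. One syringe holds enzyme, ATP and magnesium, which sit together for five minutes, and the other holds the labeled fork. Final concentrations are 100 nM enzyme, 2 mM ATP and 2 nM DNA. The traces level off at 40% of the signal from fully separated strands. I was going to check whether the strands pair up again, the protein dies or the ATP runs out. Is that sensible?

Best answer: Yes, go ahead. A low plateau can be misleading when a helicase has been equilibrated with DNA and started with ATP. For at least one enzyme, that order gives roughly half the yield obtained by preincubating with ATP. Your enzyme already meets ATP and magnesium before it sees the fork, so that explanation does not apply.

To test reannealing, mix the separate strands at 2 nM each in reaction buffer and see whether FRET returns on the timescale of your traces. You can also include an unlabeled strand that blocks re-pairing, but titrate it, because it may trap the helicase too.

To test inactivation, repeat the reaction in a cuvette and add fresh enzyme at the plateau. Renewed unwinding suggests that active protein was limiting.

For depletion, estimate the ATP spent before mixing as basal kcat × syringe enzyme concentration × waiting time. DNA usually speeds hydrolysis, so also try an ATP-regenerating system.

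Report the 40% as a multiple-turnover yield on this fork, started by adding DNA.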